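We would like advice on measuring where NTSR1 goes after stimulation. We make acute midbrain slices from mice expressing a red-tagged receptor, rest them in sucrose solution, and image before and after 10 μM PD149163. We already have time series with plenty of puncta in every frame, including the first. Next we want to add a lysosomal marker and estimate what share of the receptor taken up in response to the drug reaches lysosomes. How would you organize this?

Your estimate depends on knowing which puncta the drug produced, so fix the starting condition first. Neurotensin released during slicing has probably internalized some receptor already. Those older vesicles have a head start toward lysosomes, and they leave less surface receptor for your agonist. Colocalization cannot tell the two populations apart.

1. Prepare new slices with the reversible antagonist SR48692 at 1 μM during recovery (30 minutes, 33 °C) and all subsequent holding, including any marker loading. This matters most.
2. Withdraw it at the microscope, and capture both channels in drug-free ACSF at 31–34 °C.
3. Apply your usual 10 μM PD149163, which is enough to act despite carryover, and image every 15 minutes for an hour.
4. Measure increases in total and marker-positive puncta over each slice's baseline, alongside unstimulated slices and slices left in antagonist.

Be cautious about arrival times, because remaining antagonist may delay uptake. The size of the improvement is unmeasured, so check baselines and responses against your old recovery before starting the sorting analysis.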